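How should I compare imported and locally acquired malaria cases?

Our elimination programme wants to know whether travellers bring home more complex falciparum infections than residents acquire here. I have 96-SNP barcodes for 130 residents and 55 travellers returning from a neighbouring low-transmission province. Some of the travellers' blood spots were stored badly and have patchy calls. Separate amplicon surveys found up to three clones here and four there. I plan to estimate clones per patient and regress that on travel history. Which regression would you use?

Best answer: Heterozygous calls arise when clones differ at a SNP, so clone counts are inferred, and they need checking before any regression. With a generous maxCOI, THE REAL McCOIL's categorical method can assign many clones to entirely homozygous samples, particularly those with many missing or minor-allele calls. Your patchy spots could manufacture a travel effect.

Cap each population at its independently supported maximum, here 3 and 4, keeping M0 within it. Raise a cap if samples reaching it have heterozygosity supporting more. Support comes from simulations, so check that your conclusion survives different caps, including a shared one, and different starting values.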